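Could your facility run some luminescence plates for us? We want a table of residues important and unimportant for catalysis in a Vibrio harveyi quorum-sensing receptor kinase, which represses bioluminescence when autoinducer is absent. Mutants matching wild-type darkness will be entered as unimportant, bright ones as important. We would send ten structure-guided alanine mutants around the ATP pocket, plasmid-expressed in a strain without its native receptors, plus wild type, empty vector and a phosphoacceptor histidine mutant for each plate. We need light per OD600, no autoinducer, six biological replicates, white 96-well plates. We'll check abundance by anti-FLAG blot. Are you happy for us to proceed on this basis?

The entry that troubles me is "unimportant", because it rests on a culture being dark. Between the kinase and the light sit LuxU, LuxO, the Qrr small RNAs and LuxR, and once enough LuxO is phosphorylated to repress LuxR, additional kinase activity makes little difference. With no autoinducer, the receptor is working at full strength, and plasmid expression may give it considerable spare capacity. A mutant retaining only a small fraction of normal activity could then look exactly like wild type, putting a catalytically important residue in the wrong column.

Your controls don't reveal where that threshold lies. Empty vector and the histidine mutant show what no activity looks like, and wild type shows full activity, but nothing represents the range between. Six replicates would measure the same floor more precisely. The FLAG blot helps identify mutants that are bright because protein is missing, though equal abundance cannot show that two dark strains have equal activity.

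Other concerns seem smaller. Deleting the native receptors removes their competing inputs, and dividing by OD600 is reasonable at comparable densities. White plates suit the light measurement, provided density is read through clear bottoms or separately. None of that restores information lost through saturation.

What would restore it is reducing kinase output until wild type begins to brighten. Autoinducer titration could do that, but shifts would mix catalytic defects with altered signal sensitivity. Lowering receptor expression is more direct, since a weakened kinase should need more protein to achieve the same repression, and you already have the blot to measure it.

I'd be glad to run the plates, but with the constructs under a titratable promoter and an expression series replacing the single condition. Send wild type and the controls first. If the series spans bright to dark, we will run all ten mutants across it and compare repression against FLAG abundance. If wild type stays dark even uninduced, weaken expression before sending the rest. Mutants matching the whole curve can then be entered as having no detectable defect in vivo.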